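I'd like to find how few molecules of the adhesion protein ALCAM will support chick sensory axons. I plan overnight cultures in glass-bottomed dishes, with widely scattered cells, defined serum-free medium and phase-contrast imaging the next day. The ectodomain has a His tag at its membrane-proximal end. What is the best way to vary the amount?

You are seeking a minimum for something the preparation may provide itself, and an internal supply makes additions seem unnecessary. Snail ganglia make nitric oxide, which is probably why they barely respond to more until synthesis is blocked. If your cells make their own foothold, diluting ALCAM may never reveal a threshold.

Even your conditions can allow good growth on glass, apparently on shed proteins. Results conflict between labs, so test an uncoated dish. Set the dose with gold dots 30 to 140 nm apart, giving roughly 1,300 to 60 molecules/µm² at one per dot. Passivate the rest with polyethylene glycol, and orient ALCAM through its tag on nickel-loaded linkers. Provided that ligand-free surfaces stay empty, widen the spacing until attachment fails.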